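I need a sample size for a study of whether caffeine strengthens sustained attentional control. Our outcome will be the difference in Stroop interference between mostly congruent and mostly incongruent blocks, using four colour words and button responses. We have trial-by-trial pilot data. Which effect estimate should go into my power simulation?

Most people would use the interaction adjusted for previous-trial congruency and immediate repeats. Yet it may reflect neither control nor cumulative learning, because a word reactivates its last response across intervening trials.

In your unfiltered pilot, mark whether each required response matches the one given at that word's latest appearance within participant and block (+0.5 or −0.5), omitting first appearances. Add this covariate, which can erase the interaction. Labs report mixed outcomes, so compare both estimates on identical trials. Any remainder could still be contingency learning, so pilot unbiased diagnostic items before powering for control.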